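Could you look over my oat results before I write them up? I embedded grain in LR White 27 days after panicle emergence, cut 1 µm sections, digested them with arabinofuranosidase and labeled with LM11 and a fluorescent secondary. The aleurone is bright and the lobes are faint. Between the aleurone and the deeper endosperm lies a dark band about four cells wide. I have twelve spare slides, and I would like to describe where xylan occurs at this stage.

Treat spare sections with NaOH before you interpret that band. In differentiated oat, these layers can stay blank after arabinofuranosidase yet label strongly after alkali. Acetyl groups probably keep LM11 off the backbone, and your enzyme leaves them in place.

1. Swell sections in 2 M urea for 30 minutes and wash thoroughly in PBS.
2. Pilot 0.1 M NaOH for 30–60 minutes at room temperature. Adjust strength and time to find the mildest treatment at which labeling plateaus and sections stay intact and attached.
3. Give adjacent sections arabinofuranosidase or buffer instead.
4. Wash to neutrality and block for 30 minutes in 1% BSA in PBS.
5. Apply LM11 for at least an hour at room temperature, then overnight at 4 °C, and detect as before.

Compare the band across treatments at identical settings. On unmasked sections, xylanase digestion and preincubating LM11 with wheat arabinoxylan should each abolish labeling.

Describe the distribution from the NaOH slides. Any gain shows that xylan was hidden, but it neither measures the amount nor proves acetylation, since alkali also cleaves ferulate esters and loosens walls.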